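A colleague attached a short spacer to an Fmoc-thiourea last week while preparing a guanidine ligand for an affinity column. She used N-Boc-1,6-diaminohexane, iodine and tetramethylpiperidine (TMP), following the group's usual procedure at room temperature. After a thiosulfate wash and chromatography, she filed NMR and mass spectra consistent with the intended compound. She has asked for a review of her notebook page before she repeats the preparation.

The spacer's only free amine is primary, so TMP is an appropriate base. Trouble arises with secondary partners such as a morpholino NH, where TMP competes for the carbodiimide despite its bulk and produces the main side products. Those couplings call for excess N-ethylmorpholine. Her spacer's other NH belongs to a Boc carbamate and is not a competing amine, so that situation does not apply. She should repeat the preparation unchanged, confirming the new batch as usual at a neutral mass of thiourea + amine − 33.99 Da.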